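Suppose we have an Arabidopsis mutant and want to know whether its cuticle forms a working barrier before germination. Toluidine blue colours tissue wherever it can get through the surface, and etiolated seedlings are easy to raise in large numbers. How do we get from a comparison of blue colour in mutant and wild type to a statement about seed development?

The usual approach reads seedling colour as a record of the embryo, but dye reports permeability only at the moment of staining.

A blue seedling therefore has two possible histories: its leak was already detectable in the seed, or it became detectable later. Both occur in Arabidopsis. Some signalling mutants leak at both stages, whereas at least one cutin-biosynthesis mutant has leaky seedlings and embryos resembling wild type. Since both histories give blue seedlings, separating them requires dissected embryos.

Next, embryo colour depends on stage as well as genotype. Wild-type uptake first declines noticeably at mid torpedo and continues down, so a merely delayed mutant could look defective. We therefore need stage-matched, fully expanded, immature embryos. Wounds also admit dye, so injured ones are discarded.

Finally, colour depends on exposure. Treat about 30 per line identically: one minute in 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween-20, followed by five rinses. Require pale wild type and a blue leaky control, such as ale1-4. Then assign the defect to seed development only if the mutant embryos outstain wild type.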